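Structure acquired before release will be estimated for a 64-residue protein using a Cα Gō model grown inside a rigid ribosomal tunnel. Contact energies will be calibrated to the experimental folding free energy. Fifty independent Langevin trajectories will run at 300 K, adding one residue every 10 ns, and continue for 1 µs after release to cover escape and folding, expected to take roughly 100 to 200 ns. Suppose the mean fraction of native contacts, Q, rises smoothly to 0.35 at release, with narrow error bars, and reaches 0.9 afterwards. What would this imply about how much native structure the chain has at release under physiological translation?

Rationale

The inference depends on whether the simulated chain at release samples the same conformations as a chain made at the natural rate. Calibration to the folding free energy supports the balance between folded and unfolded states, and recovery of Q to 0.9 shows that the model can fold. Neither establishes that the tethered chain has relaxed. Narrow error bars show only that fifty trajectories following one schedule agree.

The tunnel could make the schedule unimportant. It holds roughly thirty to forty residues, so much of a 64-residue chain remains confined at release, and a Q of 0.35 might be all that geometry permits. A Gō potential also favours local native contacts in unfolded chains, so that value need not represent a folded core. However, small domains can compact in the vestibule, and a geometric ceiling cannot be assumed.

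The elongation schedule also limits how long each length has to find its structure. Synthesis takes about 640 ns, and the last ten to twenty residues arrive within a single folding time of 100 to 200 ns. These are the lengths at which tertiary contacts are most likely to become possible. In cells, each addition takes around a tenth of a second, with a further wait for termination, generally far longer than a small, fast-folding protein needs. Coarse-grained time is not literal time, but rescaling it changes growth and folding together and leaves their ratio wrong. Folding is not the only process that must keep pace, however. The 100 to 200 ns also includes escape, which suggests that movement along the tunnel may be much slower than residue addition. Chain that has not diffused outward must then accumulate in a narrow space, where contacts could be forced on it that a relaxed chain would lose.

Argument alone cannot rank this crowding against the shortage of folding time. It is a finding from computational experiments that growth this fast tends to increase Q in the tunnel, even for a protein that folds only after release. The support is limited, with no general size for the bias and no direct proof of its cause.

The main risk is therefore that 0.35 overstates the physiological structure. The addition interval will be lengthened in tenfold steps until successive profiles of Q against chain length agree, and only that converged release value will be reported. Pausing the fast runs before release offers a quick check, since excess contacts should then melt.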